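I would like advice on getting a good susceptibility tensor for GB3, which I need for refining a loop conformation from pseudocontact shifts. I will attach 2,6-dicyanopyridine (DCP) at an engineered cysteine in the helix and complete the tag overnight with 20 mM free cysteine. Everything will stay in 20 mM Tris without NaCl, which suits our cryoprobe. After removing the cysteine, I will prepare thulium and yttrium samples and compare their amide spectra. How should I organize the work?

Change the tag assembly first, since the tensor fit depends on having one well-defined metal site. On the related domain GB1, 10 mM cysteine fails to convert either nitrile overnight without salt, and manages only one in 300 mM NaCl. The second nitrile usually lingers below roughly 100 mM cysteine. I would not assume GB3 matches GB1 in every detail, but neither would I stake spectrometer time on your mixture.

1. After DCP attachment, exchange into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl.
2. Incubate 50 µM protein in that buffer with 0.5 M cysteine and 10 mM TCEP, readjusted to pH 7.5, for 30 minutes at 25 °C.
3. Measure the intact mass against DCP-GB3. You need +208 Da, whereas +104 Da means that one nitrile remains.

The salt need never reach your cryoprobe. Once the mass shows the double adduct, exchange into your low-salt buffer, make the two metal samples, and fit the tensor to the thulium-minus-yttrium shifts of well-ordered residues outside the loop.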